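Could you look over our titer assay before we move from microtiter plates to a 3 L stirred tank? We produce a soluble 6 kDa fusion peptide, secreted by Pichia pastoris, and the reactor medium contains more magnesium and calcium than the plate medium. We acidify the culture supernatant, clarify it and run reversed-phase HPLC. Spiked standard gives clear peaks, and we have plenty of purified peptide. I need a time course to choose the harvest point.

Go ahead with acidification and HPLC. That preparation can badly underestimate titer when E. coli with strongly depleted Lpp is grown in stirred tanks. Those cells shed outer membrane vesicles, which probably enclose periplasmic peptide and resist acid, so a gel of SDS-treated supernatant is needed as the reference. Your host is a yeast. It has no bacterial outer membrane, periplasmic Lpp anchor or vesicles of that kind, and the extra magnesium and calcium do not change that. Ordinary assay checks will serve.

1. Collect broth before induction and at regular intervals afterward. Keep it cold, pellet the cells promptly and record the liquid volume fraction, which matters in dense yeast cultures.
2. Acidify a measured volume of each supernatant exactly as you do now, record the dilution and centrifuge away the precipitate.
3. Prepare a dilution series of purified peptide covering the expected concentrations. Run it with each batch, along with a blank and the preinduction sample to reveal interfering peaks.
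4. Add a known amount of standard to early and late reactor supernatants before acidification. Recovery is the spiked result minus the unspiked result, divided by the concentration added. This is a suitable check because your product and the standard are both free in solution.
5. Inject replicate preparations and integrate the intact product peak, excluding degradation products. Dilute and rerun anything above the calibration range, and inject a check standard periodically to catch drift.
6. Subtract the calibration intercept from the peak area, divide by the slope and multiply by the dilution factor. This gives supernatant titer. Multiply by the liquid volume fraction for titer per liter of broth.

Plot titer against time, along with total product in the vessel if feeding changes the volume. Harvest when intact product levels off or degradation begins to rise. You can report the HPLC values directly.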